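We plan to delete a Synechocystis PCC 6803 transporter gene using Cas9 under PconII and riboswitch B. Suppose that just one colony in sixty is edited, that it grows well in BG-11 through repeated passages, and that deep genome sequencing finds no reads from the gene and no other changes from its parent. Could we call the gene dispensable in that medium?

Most people would suspect a suppressor in so rare a survivor, but your sequencing would answer that.

The other thing I notice is a restrained expression system facing many targets, which can leave most cells unfinished. PconII designs do edit poorly, probably supplying too little Cas9 for about twenty chromosomes. That is why Ptrc with its leader and riboswitch B is preferred when yield matters.

It may well happen to you, but it affects how often a complete mutant arises. It cannot make a cell live without a gene that it needs. Your conclusion rests on one verified, growing line, however many neighbours went unedited. Call the gene dispensable under those conditions, with no need to rebuild the plasmid.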